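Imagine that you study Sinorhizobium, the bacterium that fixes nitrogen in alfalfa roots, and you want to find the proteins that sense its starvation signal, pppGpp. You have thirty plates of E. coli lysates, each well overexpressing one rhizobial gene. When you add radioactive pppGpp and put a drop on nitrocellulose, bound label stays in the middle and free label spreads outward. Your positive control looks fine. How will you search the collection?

You should search all of it twice, once without competitor and once with 100 µM unlabeled GTP, before spending lysate on repeats.

Why not just add GTP to the hits afterward? Because the protein you want may never become a hit. Host GTP-binding proteins catch pppGpp too, and overexpressed ones can stretch a plate's spread until a selective binder looks ordinary. Filling their sites with GTP should let it stand out. You keep the plain pass because some real targets bind both nucleotides.

Within each plate and condition, take each well's fraction bound, subtract the plate mean and divide by the standard deviation, excluding added controls. Follow up anything above 2.5 in either pass. Look at the raw fractions as well, since scores rise when the spread shrinks, and confirm with purified protein.

Support for this benefit is still limited, and the concentration is only a working value. So begin with empty vector, a GTPase and a known selective binder. GTP should lower the first two and leave the third well separated. If it doesn't, titrate it.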